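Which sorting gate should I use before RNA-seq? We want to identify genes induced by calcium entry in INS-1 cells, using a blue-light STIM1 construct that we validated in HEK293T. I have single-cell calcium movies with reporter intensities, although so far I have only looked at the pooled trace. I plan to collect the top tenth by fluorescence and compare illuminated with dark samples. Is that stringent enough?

Choose the gate from your movies, because the top tenth could give you the least calcium entry and a misleadingly short gene list. STIM1 actuators borrow endogenous Orai, and higher expression can weaken their effect even if practically every HEK293T cell responds. That is known from just one β-cell line, so check yours.

For all positive cells, however faint or unresponsive, compute (F − F0)/F0 roughly 100 seconds after light onset, using a prestimulus F0. Graph it against reporter intensity and test for correlation in either direction. Graph the baselines as well.

If responses fall, either gate on the dimmer, responsive range or express species-matched Orai1 from the actuator's transcript. Added channel should largely remove the dependence on expression, making the gate much less critical. Verify that bright cells recover before you sequence.

Finally, fix some cells in darkness and examine nuclear NFAT. A leaky actuator could switch on calcium-dependent genes in your dark controls, hiding the very differences you want. Keep expression moderate and shield the sorted cells from activating light.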